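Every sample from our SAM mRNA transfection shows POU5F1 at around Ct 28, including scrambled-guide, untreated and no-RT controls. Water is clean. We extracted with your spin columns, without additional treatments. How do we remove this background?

This is almost certainly genomic DNA, so add a DNase step. Spin columns carry some DNA through, and a matching Ct without reverse transcriptase means that essentially all your signal comes from DNA. Clean water makes contaminated PCR reagents unlikely. POU5F1 is especially troublesome because its processed pseudogenes lack introns, so even primers spanning exon junctions can amplify genomic DNA.

You can rescue the RNA you already have. Treat up to 10 µg in 50 µL with about 2 units of TURBO DNase in its buffer for 30 minutes at 37°C. Remove the enzyme with inactivation reagent or a column cleanup, since heating RNA with magnesium damages it. For future extractions, add a 15-minute on-column DNase I digestion and avoid overloading the columns, although digestion in solution is usually more thorough.

Test one untreated and one targeted sample first, before and after DNase, each with and without RT. You want the no-RT signal undetectable or beyond about Ct 35, and at least five cycles later than any signal you plan to quantify. Check that your reference gene Ct stays similar, and include iPSC or NTERA-2 RNA as a positive control if available.

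If the no-RT signal persists, repeat the digestion and run a blank extraction. A positive blank points to amplicon or plasmid contamination during extraction, so replace those buffers and clean the bench and pipettes. If background remains only with RT, suspect transcribed pseudogenes and switch to an assay validated to distinguish OCT4A from them. That assay is worth ordering anyway.

Your targeted samples also sit at Ct 28, so any activation so far is small enough to hide under this background. If they still match the scrambled guide after cleanup, check delivery with GFP mRNA, confirm that the guides carry MS2 loops, and try a pool of promoter guides at 24 and 48 hours.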